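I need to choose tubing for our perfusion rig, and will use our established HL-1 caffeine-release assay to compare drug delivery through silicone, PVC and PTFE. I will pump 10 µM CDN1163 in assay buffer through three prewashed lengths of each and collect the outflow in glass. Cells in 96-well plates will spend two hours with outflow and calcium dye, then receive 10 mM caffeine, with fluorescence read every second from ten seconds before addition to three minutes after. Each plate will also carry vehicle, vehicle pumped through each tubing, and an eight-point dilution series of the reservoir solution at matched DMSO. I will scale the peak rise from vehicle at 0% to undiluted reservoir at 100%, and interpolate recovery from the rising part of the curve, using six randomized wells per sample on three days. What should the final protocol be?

CDN1163 is hydrophobic, so I expect losses into silicone and PVC, and probably less into PTFE. Pumped vehicle covers leachables, glass limits losses after collection, and binding to the plate should affect standards and outflow similarly. Randomized wells and a curve on every plate take care of position and daily drift.

But even if silicone removes half the drug, I will only see that if 5 and 10 µM give different caffeine peaks. Our assay is established for caffeine release, which doesn't tell me that it responds to this compound. Activating SERCA ought to increase the store, yet HL-1 stores may already be near the level where leak and spontaneous release offset extra uptake. Two hours may be too short, faster reuptake could trim the peak, and the dye may be near saturation. I can't say the response will be flat, but it seems a substantial risk.

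My scaling would disguise that, since it stretches any gap between vehicle and reservoir to 100%, even one that is mostly noise. The dilution series would expose the problem, but only after I had done the pumping and plating. An early plateau would be troublesome too, because a large loss could then look like full delivery.

I'll therefore run one plate of vehicle and the reservoir dilution series first, with the exact planned timing, and inspect the unscaled peaks. If the response is graded and 5 µM separates from both vehicle and 10 µM by about three well-to-well standard deviations, I'll run the three-day comparison as written. Otherwise, I'll drop the cells and measure CDN1163 in the outflow and reservoir by HPLC-UV, choosing the tubing with the highest consistent recovery across its three lengths.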